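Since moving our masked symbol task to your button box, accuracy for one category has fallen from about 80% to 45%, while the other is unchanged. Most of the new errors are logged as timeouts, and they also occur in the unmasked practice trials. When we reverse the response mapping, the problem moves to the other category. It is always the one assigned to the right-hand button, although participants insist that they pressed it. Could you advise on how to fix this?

It looks as though presses on the right-hand button are not being recorded, most likely because of an intermittent switch or connection. To check, close your experiment and press each button 50 times in a simple input monitor, mixing light, firm, brief and long presses.

- If presses go missing there, especially light ones or when you move the cable, the fault is probably in the hardware. Reseat any connectors, check that the cap isn't sticking, and try another cable and computer. If it persists, contact us about repair or replacement, with the serial number and your counts.
- If every press appears but the code varies or differs from what your script expects, correct the list of allowed responses, and check whether it is listening for presses or releases.
- If the monitor looks normal, your script may be missing brief presses or clearing them. Read buffered events, clear the buffer only before target onset, and log all raw events, including any after the deadline.

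Meanwhile, use a spare button if there is one, or return to your previous response device. Before restarting, confirm that 50 unmasked trials per button all register.

Please treat the affected sessions as compromised, since simply dropping the timeouts removes trials from one response only and biases the results.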